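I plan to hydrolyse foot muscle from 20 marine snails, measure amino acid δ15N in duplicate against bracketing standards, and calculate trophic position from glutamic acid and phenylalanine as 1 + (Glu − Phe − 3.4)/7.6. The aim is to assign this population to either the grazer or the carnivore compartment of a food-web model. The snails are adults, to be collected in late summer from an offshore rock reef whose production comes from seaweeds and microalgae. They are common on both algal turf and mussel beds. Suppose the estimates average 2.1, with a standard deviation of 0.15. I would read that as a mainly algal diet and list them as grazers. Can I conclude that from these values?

The inference rests on two constants, each of which has to suit this reef. The 3.4‰ offset describes algae and cyanobacteria. Vascular plants have a very different offset, so substantial seagrass or terrestrial input could make a carnivore appear to be a grazer. Here, however, the reef is offshore and its production comes from seaweeds and microalgae. Both the turf and the phytoplankton feeding the mussels fit the algal calibration, and differences in their baseline δ15N cancel when phenylalanine is subtracted.

The 7.6‰ step is less exact and can shrink with protein-rich diets, so the question is whether that could conceal predation. A position of 2.1 corresponds to a Glu − Phe difference of about 11.8‰. Mussels or other primary consumers should lie near 11‰, and their predators near 18.6‰. A snail living on such prey would need an enrichment of only about 0.8‰ to give the proposed result. Even halving the usual enrichment at that step would put it near 2.5. Presence on mussel beds is no contradiction, since shells also carry grazeable algae.

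A mean could hide a mixture of feeding types, but a standard deviation of 0.15 leaves no room for a substantial group near 3. The standard error is about 0.03. Calibration uncertainty is larger, plausibly a few tenths of a level, which prevents reading 2.1 as exactly 10% animal food but still separates the two compartments. Duplicate measurements against bracketing standards should keep analytical error well below the roughly 7‰ gap.

Finally, late-summer collection samples one season, but adult foot muscle turns over slowly and should integrate months of feeding, so a brief dietary switch is unlikely to dominate it.

None of these concerns overturns the proposed reading. If the values come out as described, they support a mainly algal diet, and the population should be listed as grazers.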